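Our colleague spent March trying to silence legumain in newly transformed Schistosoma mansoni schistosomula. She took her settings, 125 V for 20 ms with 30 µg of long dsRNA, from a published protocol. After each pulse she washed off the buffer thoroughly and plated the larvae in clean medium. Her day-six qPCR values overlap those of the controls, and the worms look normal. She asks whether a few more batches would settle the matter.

More batches will help little until the dsRNA stays in the culture. At this stage silencing comes mainly from soaking, probably through ingestion. A pulse followed by washing yields only 0–15% knockdown for gut genes such as legumain, and about 50% for tegument genes. She should check whether her source transferred the whole cuvette into culture, since 30 µg carried into 1 ml is a full soaking dose.

I recommend the following revision.

1. Drop the pulse and leave about 400 larvae in 1 ml containing 30 µg/ml dsRNA for six days. Extra RNA is unlikely to help and can be toxic, so never exceed 90 µg/ml.
2. Culture in Basch Medium 169 with 5% serum, because most larvae die within a week in RPMI.
3. Pilot each gene, expecting over 75% knockdown in gut or tegument and 40–75% elsewhere.
4. If she wants to retain electroporation, compare soaking alone, pulsing then soaking, pulsing then washing, and pulsing before adding dsRNA. Each needs an irrelevant-dsRNA control. The washed arm estimates the pulse's own effect.
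5. Convert the pilot's fractional knockdown k to cycles with d = −log2(1 − k). For 80% power at two-sided 5% significance, use roughly 8(s/d)² + 2 independent batches, where s is the standard deviation of paired ΔCt differences. With s at 0.5, a 75% reduction needs three or four batches, while 15% needs nearly forty.
6. Put qPCR primers outside the dsRNA region, since template DNA can survive DNase and hide silencing. Measure untargeted transcripts and legumain activity too, as silenced worms may look normal.

These expectations rest on limited evidence, the gut route is unproven, and other laboratories have had mixed results. Her pilot should confirm that soaking works here. She should retest delivery for siRNA, older worms or different pulse settings.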